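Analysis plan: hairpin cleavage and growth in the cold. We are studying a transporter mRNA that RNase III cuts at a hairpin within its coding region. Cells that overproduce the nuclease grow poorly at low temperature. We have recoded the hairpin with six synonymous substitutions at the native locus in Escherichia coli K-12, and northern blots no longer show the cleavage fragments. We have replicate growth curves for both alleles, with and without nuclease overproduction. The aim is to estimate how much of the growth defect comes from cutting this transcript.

A hasty estimate can understate cleavage when synonymous changes create a splice acceptor that sends the protected RNA into spliceosome-mediated decay. That requires a spliceosome and a usable upstream donor, and it would call for a comparison with an in-frame deletion and a donor mutant. E. coli has no spliceosome, so those controls are unnecessary here. We will proceed as usual. For each allele, we will calculate the growth rate lost on nuclease overproduction. We will then report one minus the ratio of the recoded allele's loss to the wild type's loss, with uncertainty from the replicates.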